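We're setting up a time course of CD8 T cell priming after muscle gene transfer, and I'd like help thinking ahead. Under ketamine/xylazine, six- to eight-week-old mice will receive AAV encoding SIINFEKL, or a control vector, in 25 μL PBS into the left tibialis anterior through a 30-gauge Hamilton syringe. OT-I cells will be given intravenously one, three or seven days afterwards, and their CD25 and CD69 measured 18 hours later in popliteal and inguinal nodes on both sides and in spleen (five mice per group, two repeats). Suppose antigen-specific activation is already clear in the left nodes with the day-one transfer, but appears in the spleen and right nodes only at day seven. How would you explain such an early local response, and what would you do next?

The day-one transfer is read about 42 hours after injection, and OT-I cells can raise CD69 within hours of meeting very little antigen. There is therefore time for vector to drain to the left nodes and be expressed there, or for antigen-bearing cells to arrive from muscle. Recently activated cells are retained in the node, so their markers mainly report local presentation.

The injection volume deserves consideration, since 25 μL is substantial for a muscle of roughly 40 mg and could promote drainage and inflammation. It is nevertheless a customary dose, and particles as small as AAV enter lymphatics without injury. Inflammation alone cannot explain antigen-specific activation, because the control vector is injected identically. Volume may affect the strength of the response, but is unlikely to create it.

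Antigen carried over in the vector stock could also give an early signal. Purification makes this less likely, and a brief incubation of the stock with fixed presenting cells and a SIINFEKL-specific reporter would check for free peptide.

The likeliest explanation is early presentation in the draining nodes, probably involving directly transduced antigen-presenting cells, followed by wider antigen availability as expression builds and antigen or presenting cells spread. Next, sort dendritic cells and macrophages from left and right nodes at 24 to 48 hours, measure transgene RNA, and test their ability to stimulate OT-I cells. A muscle-restricted or miR-142-3p-detargeted vector would help separate direct presentation from cross-presentation, and later proliferation and effector assays would establish whether priming is productive.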